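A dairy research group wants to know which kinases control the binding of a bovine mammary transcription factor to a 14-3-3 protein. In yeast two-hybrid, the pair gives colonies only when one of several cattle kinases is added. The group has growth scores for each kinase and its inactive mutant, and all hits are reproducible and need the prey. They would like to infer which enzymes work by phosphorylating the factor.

Consider what produces a colony. In a simple model, the amount of bait–prey complex is B + P, where B comes from the kinase bridging the partners and P comes from bait phosphorylation. Yeast grow once this sum passes a threshold T.

Inactivation removes P but can leave B. If B already exceeds T, both strains grow whether P is zero or large. Rejecting kinases whose mutants grow therefore assumes something the plate never measured. Those hits must stay undetermined.

It follows that catalysis needs graded measurements. Express the factor in mammalian cells with active kinase, inactive kinase or vector alone, at matched levels, and calculate two ratios:

- Phosphorylation equals phosphoprotein stain divided by total protein signal for immunoprecipitated bait.
- Binding equals bait retained on immobilized recombinant prey divided by input bait.

The vector gives the baseline, and the mutant accounts for noncatalytic effects. A candidate must therefore exceed both, on both ratios, by more than replicate scatter, whatever its yeast score.

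One new phosphate may be lost among many existing ones, so a negative means "not detected". Showing direct phosphorylation takes purified proteins.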